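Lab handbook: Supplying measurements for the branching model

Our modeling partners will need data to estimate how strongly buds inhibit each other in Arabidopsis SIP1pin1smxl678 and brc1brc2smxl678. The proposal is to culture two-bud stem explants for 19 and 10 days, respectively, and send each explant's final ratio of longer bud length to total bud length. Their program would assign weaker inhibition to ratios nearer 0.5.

1. Collect both lengths daily. In both lines, there are explants whose leader stops before the other bud grows, which lowers the final ratio despite earlier dominance.

2. Calculate ratios only where a bud exceeds 2.5 mm/day, and state the percentage of such explants. Dormant pairs would otherwise pass as balanced growth.

3. Chart top versus bottom length, linking each explant's readings chronologically. Simultaneous growth runs diagonally, whereas a handover follows an axis before turning toward the diagonal.

4. Send the charts with the ratios and flag handovers, so that the program does not translate those ratios into weak inhibition.

A modeler asks, "Why does the second bud wait, and does that change what you send us?"

Inhibition by the leader is the likely reason. Lone brc1brc2smxl678 buds start promptly, which supports it there. SIP1pin1smxl678 activates so slowly that independent buds with scattered starts and brief growth could also look sequential. The ratio loses the order under either explanation, so send the daily series, and do not fit inhibition to final ratios alone wherever handovers occur.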